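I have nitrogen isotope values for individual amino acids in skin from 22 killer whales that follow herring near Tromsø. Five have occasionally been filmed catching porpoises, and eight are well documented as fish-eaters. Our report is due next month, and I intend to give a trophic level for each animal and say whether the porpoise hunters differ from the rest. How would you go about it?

A quick glutamic acid–phenylalanine calculation would put your whales near level 2, among the grazers, and could hide the porpoise eating. That gap grows unexpectedly slowly in whales, partly because phenylalanine seems to become enriched too.

Treat your two questions separately. For trophic position, remove small, poorly replicated peaks and compute TP = 1 + (Pro − Phe − 3.1)/4.5 from proline. Although reasonable for Norwegian killer whale skin, this performs inconsistently across labs and can misorder species. Test your eight fish-eaters first: herring at 2.7 implies 3.7. A large miss means you should not use it. Otherwise, report estimates with roughly 1.5 levels of uncertainty, making no comparisons with other populations or tissues.

For occasional hunting, neither TP nor threonine is reliable. Run complete-linkage clustering on Euclidean distances among untransformed Ala, Asp, Glu, Gly, Leu, Lys, Phe, Pro and Ser values, and name the groups from the known feeders. Allow for roughly one wrong assignment in four. Porpoises eaten many months before biopsy may leave no trace.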